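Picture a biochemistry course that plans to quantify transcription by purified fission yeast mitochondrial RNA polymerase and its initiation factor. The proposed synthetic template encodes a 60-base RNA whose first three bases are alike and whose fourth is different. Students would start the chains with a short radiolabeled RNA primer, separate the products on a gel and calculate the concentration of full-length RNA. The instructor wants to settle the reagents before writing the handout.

The customary move is to shorten the primer or shift it past the repeat to prevent slipping, but that can discard the best candidate.

Why not choose by inspecting the template?

Inspection misleads at the human mitochondrial light-strand promoter. There, purified human proteins given a single nucleotide use the +1 to +3 trimer efficiently despite its identical bases. The dinucleotide slips or yields a dead end, and the +2 to +4 trimer primes poorly. If the yeast enzyme shares those preferences in complete reactions, a shortened or shifted primer would understate its activity. Because it is a different polymerase, the instructor should compare all three.

How is the comparison done?

Label the +1 to +2, +1 to +3 and +2 to +4 primers with 5′ phosphorus-32. Put equal amounts into separate, otherwise identical reactions containing template, yeast proteins and all four nucleotides. Incubate for 10 minutes under the enzyme's normal conditions, then run a denaturing gel that retains unused primer.

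Look for a 60-base product, or a 59-base product from the shifted trimer. Divide its counts by the lane total and multiply by the total primer concentration to obtain the primed yield. If no primer gives that product, verify the start site and run an unprimed control with a labeled nucleotide. Otherwise, rank the yields.

A student asks, "Does anybody actually know why the shorter primer goes wrong with the human enzyme?"

Not for certain. Given only the +4 nucleotide, the dinucleotide becomes the very same shifted trimer that primes poorly. It probably does so by pairing with the template out of position. However, starving the enzyme of the other nucleotides could itself force the side products. The class can choose without resolving this, because its comparison supplies all four. Use any of the primers if their yields are close, and otherwise put the one giving the most correctly sized RNA in the handout.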